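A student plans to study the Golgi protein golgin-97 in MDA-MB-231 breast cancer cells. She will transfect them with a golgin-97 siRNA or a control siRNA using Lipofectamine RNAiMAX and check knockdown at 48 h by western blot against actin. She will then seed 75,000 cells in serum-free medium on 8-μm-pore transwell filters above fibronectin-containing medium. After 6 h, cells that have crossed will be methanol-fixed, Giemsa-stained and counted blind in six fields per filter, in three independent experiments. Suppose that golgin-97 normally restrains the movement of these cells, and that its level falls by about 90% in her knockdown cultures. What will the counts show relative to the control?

Only one targeting siRNA is used, and partial sequence matches can silence other genes in ways that a control siRNA does not reproduce. To overturn the prediction, however, an unintended target would have to reduce movement or survival enough to cancel the effect of losing golgin-97. Nothing here suggests that, whereas golgin-97 is stated to restrain movement and about 90% of it is removed. A second siRNA or a rescue would help to establish the cause in a published claim, but the expected direction stays the same.

The knockdown filters should show more Giemsa-stained cells per field on their undersides than the control filters, giving a migration ratio above one across the three experiments. Equal numbers are seeded, and six hours in serum-free medium is too short for cell division to contribute much, so the difference will reflect increased migration towards fibronectin. The size of the increase cannot be calculated from the degree of knockdown, but the counts will be higher because a brake on movement has been released.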